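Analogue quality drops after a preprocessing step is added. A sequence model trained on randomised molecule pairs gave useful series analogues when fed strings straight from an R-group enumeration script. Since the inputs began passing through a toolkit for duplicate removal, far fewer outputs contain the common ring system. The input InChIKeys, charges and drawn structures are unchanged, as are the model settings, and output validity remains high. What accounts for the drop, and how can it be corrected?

The duplicate removal step is almost certainly rewriting the inputs as canonical SMILES. An enumeration script often writes the common ring system first, whereas canonicalisation often starts in a substituent. The molecules and InChIKeys stay the same, but the model sees different tokens. If its randomised training pairs were aligned, they often shared their opening tokens, so it probably learned to copy the start of a string and edit later parts. Moving the ring system later would then expose it to edits.

Use the InChIKey or canonical SMILES only as the key for finding duplicates, and pass the original string of each retained record to the model. Keep that string in its own column so that later steps cannot overwrite it.

To confirm, run about 20 compounds in both forms with identical settings, sampling a few hundred outputs each and noting where the ring system falls in each input. Measure ring retention by substructure search, since text matching can miss a ring written differently. The original strings should restore performance.

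If those strings are lost, rerun the enumeration, or generate randomised SMILES and keep those that open with the ring system and complete it soonest, checking retention in the same way.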